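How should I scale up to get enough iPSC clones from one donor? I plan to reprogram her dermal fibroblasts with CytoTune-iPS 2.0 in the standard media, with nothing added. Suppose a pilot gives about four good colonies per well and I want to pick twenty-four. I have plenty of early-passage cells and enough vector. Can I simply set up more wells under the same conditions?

A yield above zero scales with the number of cells you plate, provided that the conditions in each well stay the same. So yes, more wells will do the job.

The case in which this reasoning breaks down is when CM272 is added to human fibroblasts after Sendai transduction. That drug roughly triples colony numbers with inducible lentivirus and helps episomal reprogramming too, yet after Sendai it leaves none, and there is nothing to multiply. Someone in that position has to omit the drug or move to one of the other two vectors. Your medium contains no CM272 or other enhancer, and four colonies per well would show that the process is working.

Divide the number you want by the number you get per well. Twenty-four divided by four is six wells, and a couple of spares will allow for uneven counts and colonies that do not survive picking. Keep the seeding density, vector dose per cell and feeding schedule as in the pilot, and set up eight wells.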